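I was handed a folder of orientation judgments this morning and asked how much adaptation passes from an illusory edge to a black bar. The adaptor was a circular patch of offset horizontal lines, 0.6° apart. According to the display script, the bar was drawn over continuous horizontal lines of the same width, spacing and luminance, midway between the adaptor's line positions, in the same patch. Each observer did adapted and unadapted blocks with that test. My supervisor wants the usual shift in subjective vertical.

Could the display be hiding transfer? That would worry me if the bar had appeared on bare gray or an unrelated texture, because leaving the adaptor's background behind reduces tilt aftereffects. Here, though, the script carries the inducers' pattern into the test and drops only the offsets. There is no background mismatch to repair.

I'll do the standard analysis. For each observer, I'll fit clockwise responses against angle with a logistic curve and subtract the unadapted midpoint from the adapted one. Then I'll send the mean shift with its confidence interval.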